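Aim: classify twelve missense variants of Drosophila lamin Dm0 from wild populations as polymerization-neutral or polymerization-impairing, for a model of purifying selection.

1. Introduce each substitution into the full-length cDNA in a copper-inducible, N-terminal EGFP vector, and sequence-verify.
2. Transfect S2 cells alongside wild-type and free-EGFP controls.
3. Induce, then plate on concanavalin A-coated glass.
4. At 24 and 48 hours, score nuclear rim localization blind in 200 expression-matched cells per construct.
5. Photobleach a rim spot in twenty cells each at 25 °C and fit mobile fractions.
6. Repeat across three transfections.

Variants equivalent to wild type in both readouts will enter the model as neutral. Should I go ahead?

The classification depends on a polymerization defect changing where the tagged protein sits or how fast it moves, so I want to know what else could hold it at the rim. For a lamin without a permanent lipid anchor, rim retention says a fair amount about assembly. Dm0, however, is a B-type lamin that keeps its farnesylated CaaX end. That anchor and its nuclear localization signal can deliver it to the inner nuclear membrane whether or not it forms filaments.

Could photobleaching rescue the inference? A completely unassembled protein should diffuse within the membrane, so severe defects may show up. But S2 cells already contain a lamina built from wild-type Dm0. A variant that cannot polymerize alone may pair with endogenous subunits, join existing filaments or bind other envelope proteins, and so appear immobile. The two readouts could then agree for the same wrong reason. This matters especially for wild variants, whose defects are likely to be mild. Free EGFP cannot expose the problem because it has neither the anchor nor those interactions.

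The other risks seem smaller. The N-terminal tag leaves CaaX processing intact, expression matching limits overexpression differences, and 25 °C suits these cells. Concanavalin A spreading affects all constructs alike. I considered depleting endogenous Dm0, but residual lamina and membrane anchoring would still cloud a normal result.

I would not go ahead with the neutral classification as written, because I am fairly confident it risks counting impaired variants as neutral and distorting the selection model. My one change is to base that call on assembly of purified, bacterially expressed Dm0, which has neither farnesylation nor wild-type partners. I would compare sedimentation across concentrations and structures by electron microscopy against wild type and an assembly-defective truncation. The cell results would then serve as supporting evidence about localization and mobility.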